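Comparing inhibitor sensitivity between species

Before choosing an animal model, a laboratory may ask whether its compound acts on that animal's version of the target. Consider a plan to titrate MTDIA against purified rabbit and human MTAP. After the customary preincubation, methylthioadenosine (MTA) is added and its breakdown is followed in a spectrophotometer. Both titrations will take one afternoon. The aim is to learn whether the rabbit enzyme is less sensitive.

The usual approach is a short test beside a sensitive reference, and its flaw appears when the readout is cell growth. Prostate cancer cultures given MTDIA and MTA look resistant at four to six days but respond by day 12, well after faster controls. Here, however, the material is purified enzyme. The measurement is catalysis itself, with no cells to make more MTAP, divide slowly or draw on polyamine reserves. Run the afternoon's titrations, fit reaction rate against inhibitor concentration, and compare the two species directly.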